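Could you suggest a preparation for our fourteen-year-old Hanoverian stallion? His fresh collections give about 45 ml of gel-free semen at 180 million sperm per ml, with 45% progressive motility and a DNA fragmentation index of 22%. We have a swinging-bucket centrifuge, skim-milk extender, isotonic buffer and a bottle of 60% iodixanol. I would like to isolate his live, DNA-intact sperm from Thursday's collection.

The usual approach bands sperm between 20% and 40% iodixanol, but dead and fragmented cells stop there too. Separating them takes a 30% layer (1.163 g/ml), in which intact sperm rise and damaged ones sink.

On Thursday, extend a portion 1:1, then mix it 1:1 with your stock. Layer 2 ml each of 40%, this mixture and 20%, from the bottom upward. Spin at 1,000 × g for 20 minutes at room temperature. Discard the surface band and take the 20%/30% interface, leaving the lowest band undisturbed. Supporting evidence is limited, so remeasure his fragmentation afterward.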